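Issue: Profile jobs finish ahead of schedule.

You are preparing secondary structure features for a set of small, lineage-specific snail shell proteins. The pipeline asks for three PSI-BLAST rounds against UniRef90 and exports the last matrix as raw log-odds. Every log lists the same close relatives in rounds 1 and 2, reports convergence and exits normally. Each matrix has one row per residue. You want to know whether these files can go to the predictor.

Use the files as they are. A last-round matrix becomes a concern when continued searching pulls in remote proteins whose local structure departs from the query's. In that situation, combining the first two profiles may help, though findings differ among groups and it needs a validation check of your own. Your logs show that nothing joined after round 1, so the exported matrix already describes the original close relatives. The jobs ended early because they found nothing new. Continue to prediction with the usual single profile.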